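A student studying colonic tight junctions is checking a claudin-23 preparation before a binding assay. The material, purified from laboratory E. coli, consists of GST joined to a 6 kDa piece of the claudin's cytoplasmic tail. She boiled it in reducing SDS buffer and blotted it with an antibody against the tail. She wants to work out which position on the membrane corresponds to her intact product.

SDS gels separate whatever units survive sample preparation, so apparent mass roughly equals the summed masses of the chains still joined. Full-length claudins in epithelia can remain assembled, which probably explains native claudin-23 running near 130 kDa. Such samples need knockdown to identify the band.

This construct, however, lacks the membrane helices and extracellular loops through which claudins assemble, and GST dimers separate on boiling in SDS. The sum therefore contains one chain: 26 kDa of GST plus 6 kDa of tail gives 32 kDa. She should read the product there against the ladder, as usual.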